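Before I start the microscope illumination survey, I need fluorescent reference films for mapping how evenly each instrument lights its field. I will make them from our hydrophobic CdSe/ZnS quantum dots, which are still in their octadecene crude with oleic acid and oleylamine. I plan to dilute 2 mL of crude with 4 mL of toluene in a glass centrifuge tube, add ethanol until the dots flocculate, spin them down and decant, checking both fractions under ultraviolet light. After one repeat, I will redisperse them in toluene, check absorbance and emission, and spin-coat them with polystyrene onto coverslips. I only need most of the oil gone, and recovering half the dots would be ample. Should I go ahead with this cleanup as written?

The first thing that could spoil this cleanup is the solvent balance. Octadecene mixes poorly with very polar alcohols, so dots can separate as an oil instead of a pellet. That is mainly a problem with methanol or undiluted crude, however. You are using ethanol with two volumes of toluene as a cosolvent, and your second precipitation should remove most of any oil carried over.

Next is ligand loss. Alcohol washes are known to remove some amine and oleate from these particles, which can reduce brightness and solubility. Here the ZnS shell helps protect the emission, you stop adding ethanol at flocculation, and you wash only twice. Serious damage would show up when you redisperse the dots and take the spectra. Modest dimming would not matter, because an illumination map depends on relative intensity across the field.

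Incomplete precipitation could leave dots in the supernatant, but you will see that under ultraviolet light before discarding anything. Since half the material is ample, you have no reason to chase a faint remaining glow with more ethanol.

The more important question is whether something tolerable in the tube becomes harmful in the film. Residual octadecene could soften polystyrene, and dots with alkyl ligands can cluster in it, producing texture that might be confused with uneven lighting. Two washes should leave little oil relative to the polymer, though, and further washing would not cure the clustering and could worsen it by stripping ligands. Film texture also travels with the coverslip when the stage moves, whereas the illumination pattern stays put, so it would be readily recognized in use. That gives no reason to alter the purification.

None of these possibilities is a substantial objection given your modest requirements for purity and yield, and the checks you already plan cover the plausible failures. I am confident that this standard procedure suits your purpose. Go ahead with the cleanup as written.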